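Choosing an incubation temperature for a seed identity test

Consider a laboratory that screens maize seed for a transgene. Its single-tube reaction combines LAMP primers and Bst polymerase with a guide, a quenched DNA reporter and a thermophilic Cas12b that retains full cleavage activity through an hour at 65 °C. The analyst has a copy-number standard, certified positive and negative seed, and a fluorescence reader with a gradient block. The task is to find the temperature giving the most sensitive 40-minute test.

The standard approach is to scan LAMP's normal range of 50–65 °C, and its weakness is the assumption that the detecting enzyme works well there. That assumption can fail when a moderately heat-tolerant nuclease, such as SfaTnpB, shares the tube. Since one activated nuclease cuts many reporters, it then pays to give up amplicon yield to preserve cleavage, and the optimum can fall in the upper forties.

The seed laboratory's enzyme, however, remains fully active at the top of the range for longer than the test lasts. Cooling below 50 °C would slow amplification with no lost nuclease activity to recover. The ordinary scan is appropriate, and it proceeds as follows.

1. Prepare one master mix containing all amplification and detection components, so that temperature is the only condition that varies.
2. Set the block to approximately 50, 53, 56, 59, 62 and 65 °C. At each setting, place replicate tubes containing about 1,000 target copies beside matched tubes without template.
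3. Record reporter fluorescence for 40 minutes. Apply the same positivity rule throughout, and note both the time to a positive call and the final signal above the control.
4. Carry the best two or three settings into a replicated dilution series that reaches a few copies per microlitre. A setting that performs well with plentiful template may still miss scarce template.
5. Select the temperature that consistently detects the smallest input while the controls stay negative. If two settings tie, prefer the stronger signal. If 65 °C wins, check the stability of both enzymes before trying anything warmer.
6. Test extracts from the certified positive and negative seed, and compare the calls with qPCR. This reveals inhibition by seed material and unwanted reactions with ordinary maize DNA.

An optimum around 60 °C or a little higher would be unsurprising for this enzyme pair, and it can be adopted once these checks are passed.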